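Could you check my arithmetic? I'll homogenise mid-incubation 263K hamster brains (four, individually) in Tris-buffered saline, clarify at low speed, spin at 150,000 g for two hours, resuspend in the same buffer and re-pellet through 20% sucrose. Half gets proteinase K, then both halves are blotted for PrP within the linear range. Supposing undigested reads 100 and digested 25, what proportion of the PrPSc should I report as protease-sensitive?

The subtraction gives 75%, but that describes PrPSc only if all the PrP in your undigested pellet is PrPSc. Your two halves differ in normal PrPC as well, since proteinase K destroys it, so its contribution doesn't cancel.

As written, your preparation contains no detergent. PrPC is GPI-anchored, and in Tris-buffered saline it stays on membrane fragments that pellet at 150,000 g. Resuspending in the same buffer won't release it, and most of those membranes are dense enough to pass through 20% sucrose. An ordinary PrP antibody will then count it alongside PrPSc. At mid-incubation, when PrPSc is still accumulating, PrPC could be a large share of that signal.

If PrPC contributes C of your 100 units, the sensitive proportion is (75 − C)/(100 − C). For illustration, 25 units of PrPC gives 67%, 50 gives 50%, and 75 gives zero. Your readings could therefore arise with no protease-sensitive PrPSc at all. Staying within the linear range and using four brains won't resolve that.

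The lanes also compare full-length PrP with a truncated core. An antibody to the N-terminus would miss the core, but one such as 3F4 retains its epitope, making this a much smaller concern.

I wouldn't report a protease-sensitive PrPSc proportion from this preparation. You can say that 75% of the pelleted PrP signal was lost on digestion, which probably overstates the figure you want substantially. Solubilise the homogenate in detergent, such as 2% sarkosyl, before ultracentrifugation and keep detergent in the wash. Process age-matched uninfected brain identically to confirm that its undigested pellet contains negligible PrP. You can then apply your calculation and report the sensitive fraction of detergent-insoluble PrPSc under those digestion conditions.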